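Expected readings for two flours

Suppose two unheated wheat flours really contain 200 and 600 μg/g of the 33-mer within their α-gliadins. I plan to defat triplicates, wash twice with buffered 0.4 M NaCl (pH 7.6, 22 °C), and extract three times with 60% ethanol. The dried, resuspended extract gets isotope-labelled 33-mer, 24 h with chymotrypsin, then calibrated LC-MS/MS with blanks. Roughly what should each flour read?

Let's mark where the labelled standard enters, because anything lost before then goes uncorrected. The salt washes come first, so could they carry away α-gliadin? Gliadins dissolve somewhat in pure water or dilute acid, but very poorly in 0.4 M NaCl near neutral pH. These washes mainly remove albumins and globulins. We would need to lose perhaps a fifth of the α-gliadin to change a rough answer, and a few percent is a more reasonable estimate.

Next we ask what the ethanol leaves behind. In heated material, disulphide exchange can lock gliadins into insoluble polymers. Our flours are unheated, so their α-gliadins are mostly monomeric, and three extractions should recover the great majority.

From there, chymotrypsin has 24 hours to release the proline-rich 33-mer, which largely resists further cleavage. The labelled peptide tracks subsequent losses and ion suppression.

We should therefore read roughly 200 and 600 μg/g, perhaps slightly under each, with the threefold difference preserved.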